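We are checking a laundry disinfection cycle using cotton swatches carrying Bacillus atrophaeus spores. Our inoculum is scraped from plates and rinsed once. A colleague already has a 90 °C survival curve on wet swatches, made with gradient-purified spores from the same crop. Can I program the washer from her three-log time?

Her time may be too short. Lightly washed Bacillus spores, especially plate-grown ones, tend to outlive purified spores in wet heat, even with identical core water, calcium dipicolinate and germination. That is unconfirmed for your species on fabric, so test your actual inoculum.

Expose swatches carrying the once-rinsed spores to wash liquid at 90 °C, recover survivors at intervals, and find when counts have fallen a thousandfold. Extend that time for heating lag and batch variation, then confirm with identical swatches in the coldest part of the load.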